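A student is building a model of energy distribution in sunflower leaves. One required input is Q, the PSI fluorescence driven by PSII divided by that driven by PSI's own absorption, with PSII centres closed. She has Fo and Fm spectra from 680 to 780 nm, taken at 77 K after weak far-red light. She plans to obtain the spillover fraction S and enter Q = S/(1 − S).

Question 1. Which wavelength should supply her PSI data?

Answer. She should compute R = (Fm − Fo)/Fm throughout 730–780 nm and take the wavelength where it bottoms out, probably close to 750 nm. On either side, more of the light comes straight from PSII, whose gradually fading emission extends past the PSI band.

Question 2. How can she find the PSII share still present there?

Answer. She expresses that share as γ = (a + bλ)/Fm(λ) and solves R(λ) = γR690 + (1 − γ)RI by least squares over the same interval. This returns a, b and PSI's own ratio, RI. A credible solution recreates the trough, puts RI under every R and keeps γ within zero to R/R690.

Question 3. Suppose R/R690 is 0.36 and γ is 0.12. What enters her model?

Answer. S = (0.36 − 0.12)/(1 − 0.12), or about 0.27, giving Q ≈ 0.38. Treating the channel as pure PSI would give S = 0.36 and Q ≈ 0.56, half as large again. Because γ depends on an assumed tail shape, she should also run her model with γ spanning 0 to 0.20.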